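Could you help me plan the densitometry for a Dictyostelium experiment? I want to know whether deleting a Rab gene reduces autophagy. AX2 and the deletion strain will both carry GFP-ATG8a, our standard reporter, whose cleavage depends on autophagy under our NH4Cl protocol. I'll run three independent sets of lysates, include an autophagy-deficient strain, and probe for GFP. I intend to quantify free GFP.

Go ahead with free GFP. The readout needs changing when NH4Cl-treated Dictyostelium carries the tandem RFP-GFP-ATG8a reporter, which leaves its two fluorophores joined and gives no detectable free GFP. Your construct contains only GFP, so it cannot form that pair, and its cleavage is already tied to autophagy.

Treat all three strains identically, include a loading control and keep exposures unsaturated. Measure the band near 26 kDa along with intact GFP-ATG8a. Then compare free GFP, relative to total reporter signal, between the deletion strain and both controls.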